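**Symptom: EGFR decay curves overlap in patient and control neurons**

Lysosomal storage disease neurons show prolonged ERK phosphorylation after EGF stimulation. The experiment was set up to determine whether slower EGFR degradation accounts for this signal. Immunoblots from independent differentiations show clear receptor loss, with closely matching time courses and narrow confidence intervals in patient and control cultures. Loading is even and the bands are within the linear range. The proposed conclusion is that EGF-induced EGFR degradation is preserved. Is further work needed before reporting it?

**Action:** Report the result as proposed. A second receptor with a different entry route is needed when normal EGFR loss is used to argue that receptor degradation in general is intact, or that a treatment does nothing for it, because storage defects can affect only certain cargoes. Here both the question and the conclusion concern EGFR itself, measured in the relevant differentiated cells. Calculate 100 × (EGFR/actin at each time) ÷ (EGFR/actin at baseline), present the curves with their confidence intervals, and move on to other explanations for the prolonged ERK signal.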